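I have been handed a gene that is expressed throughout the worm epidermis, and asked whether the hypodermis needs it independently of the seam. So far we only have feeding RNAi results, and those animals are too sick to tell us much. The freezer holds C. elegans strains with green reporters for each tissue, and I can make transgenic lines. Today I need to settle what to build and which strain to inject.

My instinct says that any double-stranded RNA made in the hypodermis will reach the seam, since the two touch and worm RNAi is systemic. But that could have me predicting near-total loss where I would see none. An intron-spaced hairpin can silence hypodermal GFP strongly while scm::GFP stays bright. I will therefore inject an ordinary background and expect a local effect.

The promoter is my most important choice. I want dpy-7syn1, which has two altered GATA sites and is hypodermis-specific. The native version has weak activity in dividing seam cells, a plausible though untested route to direct knockdown there. If I need a seam driver, I will fuse the first intron of srf-3 to minimal pes-10.

After the promoter come an outron, the sense arm, an intron spacer, the antisense arm and the p10 3′UTR. For the arms I need a few hundred exonic base pairs free of BpiI and Esp3I sites. With an entry site for each enzyme and non-palindromic overhangs, a single Golden Gate reaction will place that product both ways round.

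Each driver gets tried first with GFP arms against both reporters, using a red co-marker to show carriers. I will set exposures per tissue on siblings without the array and leave them alone, since chasing faint signal could saturate the bright neighbor. Animals will differ, so I will call each signal absent, reduced or unchanged. Then I can target my gene and look for a local phenotype in otherwise healthy carriers, compared with non-carriers.

How far can I trust this? Seam sparing rests on slim, qualitative evidence, and the reverse direction is only indirectly supported. Other labs see spread from other tissues, so I will recheck whenever promoter, dose or stage changes. Should the neighbor fade, I will cross in a sid-1 mutation. Recovery would mean transport, while persistent silencing would suggest a leaky promoter.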